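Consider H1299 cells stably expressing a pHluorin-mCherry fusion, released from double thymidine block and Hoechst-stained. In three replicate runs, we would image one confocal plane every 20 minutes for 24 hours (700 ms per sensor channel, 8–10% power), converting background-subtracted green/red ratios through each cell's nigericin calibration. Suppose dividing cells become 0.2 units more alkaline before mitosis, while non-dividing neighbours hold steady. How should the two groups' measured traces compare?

Sensor abundance could rise over 24 hours, and cells change thickness as they round up, so green intensity alone would be misleading. Here, however, both fluorophores belong to one protein. Changes in concentration or in the volume sampled by the confocal plane affect both channels together and largely cancel. Slower mCherry maturation could bias the ratio during a sudden burst of synthesis, but a stable line should be close to steady state.

Unequal photobleaching would not cancel, and a final nigericin calibration would not correct earlier drift. For scale, a rise of 0.2 units in the sensor's responsive range should change the ratio by roughly 10 to 25 percent. About 73 exposures total only 51 seconds per channel at modest power, spread over a day during which the protein is being replenished. Some drift is possible, but it should be gradual and similar in neighbouring cells receiving the same illumination. To mimic or erase the effect, bleaching would have to be comparably large, selective for dividing cells and timed to mitosis, which is implausible.

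The dividing cells should therefore show an increased green/red ratio before mitosis, converting to a rise of about 0.2 pH units, while their non-dividing neighbours remain approximately flat. Sampling every 20 minutes should resolve a rise lasting an hour or more, and aligning traces to mitotic entry will show it most clearly, since synchrony after release is imperfect.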